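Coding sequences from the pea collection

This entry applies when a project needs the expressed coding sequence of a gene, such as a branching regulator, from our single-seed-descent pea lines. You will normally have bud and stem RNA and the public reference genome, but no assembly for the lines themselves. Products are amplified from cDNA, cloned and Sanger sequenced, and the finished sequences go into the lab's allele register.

1. Inspect the reference for repeated exons, including many kilobases upstream. Duplicated first exons can give a true-breeding line two coding sequences.
2. **Always use two non-overlapping forward primers on every line.** Put them near the start codon and farther up the 5′ untranslated region (UTR), in separate tubes with one 3′ UTR primer. Transcripts with different UTRs can amplify so unevenly that a single primer reproducibly makes the minor one the majority.
3. Process tissues individually and clone every band size, because copies may differ in expression and length.
4. Sequence about twelve clones per tube and keep the counts apart. Pooling conceals disagreement.
5. Sort by UTR and coding sequence jointly, and seek singletons in the other tube. A variant with its own UTR points to another copy.
6. Register a single sequence only if both primers support it and no alternative recurs, excluding splice variants. Record the primers, since both could miss a divergent copy.
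7. In all other cases, sequence the genomic locus and upstream region, because counts cannot distinguish copies from alleles. Register each confirmed form with its source.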